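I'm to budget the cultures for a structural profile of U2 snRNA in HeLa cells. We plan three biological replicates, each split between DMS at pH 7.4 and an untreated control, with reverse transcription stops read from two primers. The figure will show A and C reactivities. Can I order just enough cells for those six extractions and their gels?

That budget assumes I know every base from the sequence, although this molecule has been through a cell. Cells can alter a base without changing how it is sequenced, and a probe may respond to the difference. Any resulting signal falls where nobody expects one, and gets trimmed away.

Here the altered base would be pseudouridine, which sequences as U but appears to react more readily with DMS. An A/C figure would hide it. If I noticed the bands late, with no RNA left, I might credit them to odd folding.

Reproducible U stops may mark pseudouridines. The evidence is thin and other labs' results are mixed, so I need material to check. I'll enlarge the untreated cultures to spare about 30 micrograms of total RNA per CMCT reaction, and as much for a control without CMCT. I'll also book a day for the carbodiimide treatment and its four-hour alkaline reversal, which leaves adducts on pseudouridine. U stops exceeding background across replicates will get their own track in the figure, and I'll compare them with the CMCT map before offering any structural explanation.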